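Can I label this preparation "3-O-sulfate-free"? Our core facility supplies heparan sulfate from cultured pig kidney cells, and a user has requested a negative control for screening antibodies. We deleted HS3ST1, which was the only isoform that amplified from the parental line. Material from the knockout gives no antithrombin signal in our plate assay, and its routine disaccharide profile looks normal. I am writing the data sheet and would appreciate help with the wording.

Label it "heparan sulfate from HS3ST1-null cells, with no detectable antithrombin binding." It may still contain much of the original 3-O-sulfate, which could lead your user to discard a specific antibody for binding the supposed negative control.

All three checks leave gaps. Products can be present when transcripts are undetectable, antithrombin ignores many motifs, and disaccharide profiling misses the sites that survive lyase treatment inside tetrasaccharides. I cannot predict the remainder in pig cells, so measure it.

Start with about four million cells of each genotype. Treat with protease, add a carbon-13 recovery standard, and clean up by anion exchange and desalting. Spike with several carbon-13 3-O-sulfated oligosaccharides, cleave with heparin lyases I and II, then add labeled disaccharides. Derivatize with 2-aminoacridone and measure both fragment sizes by LC-MS/MS. For each species, divide the native peak area by the standard's area and multiply by the amount spiked.

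Put those amounts and the recovery on the sheet, noting that unlisted structures were not measured. For the screen itself, matched synthetic oligosaccharides with and without the sulfate make cleaner controls.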